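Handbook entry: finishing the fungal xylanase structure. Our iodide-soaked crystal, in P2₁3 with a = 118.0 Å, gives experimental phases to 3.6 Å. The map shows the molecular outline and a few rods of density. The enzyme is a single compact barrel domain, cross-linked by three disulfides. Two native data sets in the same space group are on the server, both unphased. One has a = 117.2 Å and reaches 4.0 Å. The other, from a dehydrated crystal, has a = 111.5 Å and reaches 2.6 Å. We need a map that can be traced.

Use the 2.6 Å crystal as the partner for cross-crystal averaging. Shrinkage of this size is a concern in multidomain proteins, whose lobes can shift so that no single operator superimposes them. Those are better started with a close cell. This enzyme is one cross-linked domain with no hinge, so the usual choice stands.

1. Apply density modification to the iodide map and mask one molecule, because averaging should cover only the density that the crystals share.
2. Cut out that density and use it for molecular replacement against the 2.6 Å data. The barrel may have moved as a whole, and this supplies a nearly correct operator.
3. Run DMMULTI with amplitudes and sigmas for the native, refining the operator. The large cell difference helps, because it samples the molecular transform at different points and adds independent information.
4. Extend the phases toward 2.6 Å in small increments, so that each shell starts from reasonable estimates.
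5. Build once the chain is continuous, and follow Rfree to confirm that the model predicts data left out of refinement.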